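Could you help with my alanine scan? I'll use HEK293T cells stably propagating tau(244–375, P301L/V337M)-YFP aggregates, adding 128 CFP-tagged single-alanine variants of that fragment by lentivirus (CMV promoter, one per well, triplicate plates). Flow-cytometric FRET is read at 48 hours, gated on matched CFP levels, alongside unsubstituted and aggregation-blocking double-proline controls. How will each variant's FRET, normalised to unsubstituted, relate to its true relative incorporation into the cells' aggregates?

I'll start with what produces the signal. FRET needs CFP within a few nanometres of YFP, which happens efficiently when a variant packs into a YFP-containing aggregate and very little when both are soluble. At matched CFP levels, more incorporation should therefore give more FRET.

Could CMV-driven expression nucleate new aggregates that I would mistake for incorporation? To distort the scan, that would have to compete with templated growth within 48 hours and recruit YFP-tau too. These fragments generally stay soluble in unseeded HEK293T cells, even with aggregation-promoting mutations, whereas these cells already contain abundant growing fibril ends. Alanine substitutions are unlikely to reverse that large kinetic advantage. If a variant scored surprisingly high, I would check it in aggregate-free tau-YFP cells.

I also wonder about linearity. If unsubstituted tau incorporates almost completely by 48 hours, a mildly slowed variant could catch up, and high CFP expression could dilute the nearby acceptors. These effects could compress differences near the top, but they should not scramble the pattern, particularly with a moderate CFP gate and comparable YFP levels.

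I expect normalised FRET to track true relative incorporation, approximately in proportion once the double-proline background is subtracted. I would calculate (variant minus proline control) divided by (unsubstituted minus proline control), using FRET intensity. Tolerated substitutions should sit near one, and those disrupting the templated fold should fall towards zero. The values describe incorporation at 48 hours, so I wouldn't read them as rate constants.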